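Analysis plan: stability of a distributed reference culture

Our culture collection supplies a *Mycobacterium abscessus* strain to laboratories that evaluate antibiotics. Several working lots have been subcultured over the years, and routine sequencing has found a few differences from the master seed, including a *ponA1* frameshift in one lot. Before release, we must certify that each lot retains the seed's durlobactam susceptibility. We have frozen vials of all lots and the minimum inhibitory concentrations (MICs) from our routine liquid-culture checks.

The usual release rule accepts a lot whose broth MIC lies within one dilution of the seed's, but that rule could pass a highly resistant culture. Without functional PonA1, the durlobactam MIC can climb more than sixteenfold on agar while staying within that broth tolerance.

Certification will therefore depend on agar dilution. Each lot, the seed and a susceptible reference will be adjusted to OD600 0.05. We will place 15 µL on 7H10 agar in 48-well plates, covering 1 to at least 128 mg/L in twofold steps, with drug-free controls. After five days at 37 °C, we will record the lowest concentration that prevents visible growth, scoring haze by a rule agreed in advance.

A lot will be rejected if its agar MIC divided by the seed's is four or more in two independent runs. Lots with intact *ponA1* will also be tested, since other resistant mutants can escape detection in broth.

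The discrepancy is known from only one strain background, so we will record both formats to check ours. Broth checks for other drugs will continue.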